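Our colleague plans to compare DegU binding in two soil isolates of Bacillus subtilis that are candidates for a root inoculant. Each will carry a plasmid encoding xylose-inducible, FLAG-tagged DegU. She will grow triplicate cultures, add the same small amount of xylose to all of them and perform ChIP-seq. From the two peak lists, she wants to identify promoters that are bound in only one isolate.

The main change I would make is to run both isolates at a second, higher xylose dose. With inducible CovR in group B Streptococcus, one low dose can make shared sites look strain-specific, and stronger induction narrows the gap. That is known for plasmid expression during exponential growth in rich medium. For DegU, it is something to check, especially as results on phosphorylation and binding differ between labs.

She should proceed as follows.

1. Choose a low and a higher dose by titration, and grow replicates of each isolate at both. Include untagged and uninduced controls, since stronger induction can add background.
2. Measure tagged DegU by Western blot. Measure phosphorylation on Phos-tag gels, using cold, unboiled extract beside a heated control.
3. Run ChIP-qPCR on several sequence-identical promoter and non-promoter sites, including weak ones, plus an unbound locus. If abundance, phosphorylation and enrichment all match within replicate scatter, sequencing one dose is reasonable. If abundance differs, equalize it and retest. If phosphorylation or enrichment differs, sequence both doses. This pilot detects a mismatch without identifying its cause.
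4. Apply identical cutoffs, such as enrichment above fourfold and an irreproducible discovery rate below 0.05. A site is shared if it passes in each isolate at either dose.
5. Compare enrichment site by site, keeping promoters apart from other regions. Peak totals do not measure DegU activity.
6. Revisit missing sites at enrichment above onefold. Signals that weak are widespread, so mark them unresolved.

Before assigning any remaining site to one isolate, she should look for absent genes and sequence changes and consult her gels. Phosphorylation differences can hide sites in either isolate, and it is unsettled whether extra inducer recovers those favored by low phosphorylation. I recommend budgeting for both doses and dropping one only if the isolates match throughout the pilot.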